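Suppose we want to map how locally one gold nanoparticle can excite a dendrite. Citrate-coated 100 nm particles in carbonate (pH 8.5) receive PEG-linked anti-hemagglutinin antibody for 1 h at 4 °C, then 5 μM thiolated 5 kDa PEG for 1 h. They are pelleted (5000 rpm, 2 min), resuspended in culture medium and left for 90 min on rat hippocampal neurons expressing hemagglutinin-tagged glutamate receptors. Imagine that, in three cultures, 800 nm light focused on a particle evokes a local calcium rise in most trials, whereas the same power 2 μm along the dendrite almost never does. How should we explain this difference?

Both positions receive the same power, so the light alone cannot account for the response. A tightly focused 800 nm spot has a radius of roughly half a micrometre, and moving it 2 μm leaves the particle essentially unlit.

Could the target be a clump formed during preparation? Bare citrate gold aggregates in salt, but these particles acquire antibody and a protective layer of 5 kDa PEG before a brief spin and their first contact with medium. Most should remain separate. An occasional doublet might respond at lower power, but it would still be far smaller than the displacement and would give the same spatial contrast.

The difference therefore arises because the gold concentrates the light's effect at the membrane. Absorption and near-field enhancement perturb the adjacent dendrite and raise calcium locally, although this comparison does not separate their contributions. The same power is below threshold on bare membrane, so excitation requires illuminating the particle and is triggered with a precision better than about 2 μm.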